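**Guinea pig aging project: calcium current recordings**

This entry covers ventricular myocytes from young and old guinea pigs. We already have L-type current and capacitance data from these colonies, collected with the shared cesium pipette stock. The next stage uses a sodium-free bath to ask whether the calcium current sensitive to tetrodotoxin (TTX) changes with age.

1. **Replace the cesium stock with impermeant N-methyl-D-glucamine (NMDG).** This matters most. Cs⁺ exits through Na⁺ channels, so its current survives TTX subtraction and can cancel the Ca²⁺ signal.
2. Combine 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, keeping osmolality just under the bath's. Set pH 7.3 using only HCl and Tris base, because Na⁺ and K⁺ also permeate.
3. Superfuse both age groups with 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose (pH 7.4, HCl), so that Ca²⁺ carries the inward current.
4. Pulse from −100 mV to between −90 and −25 mV, every 5 mV, to limit L-type overlap.
5. Subtract a repeat in at least 10 µM TTX and compare curves in pA/pF, since cell sizes differ.
6. Review every cell, because outward differences suggest incomplete dialysis or drift.
7. Record some cells with cesium separately to check for masking, since the evidence is sparse and comes from mice.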